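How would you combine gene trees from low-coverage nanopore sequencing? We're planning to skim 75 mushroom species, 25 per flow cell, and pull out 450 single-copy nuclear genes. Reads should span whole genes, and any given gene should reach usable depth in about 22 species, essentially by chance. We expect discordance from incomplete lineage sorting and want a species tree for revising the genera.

Best answer: Skimming gives you many inputs that each leave out most of the sample. As such omissions grow, the best way of combining the inputs can change, and between the conditions where one method wins and those where another does, reputation can't settle the choice.

You'll be missing about 70% of species per gene. Hybrid weighted ASTRAL outdoes unweighted ASTRAL-III from 20% to 60% random absence, but can be outdone at 80%. Neither the cause nor the crossover point is known, and these figures are rough guides that may shift for nanopore data. Picking either program blindly risks naming a genus for a clade that the other would rightly reject.

Run both. For the weighted analysis, retain weak branches and use aBayes support, transformed to (3s − 1)/2. If they disagree about a genus, simulate genes on a plausible species tree, delete sequences to match your gaps, rebuild the trees and supports, and compare Robinson–Foulds errors on paired replicates.

Also measure your actual recovery before committing. Should it follow clades after all, support-weighted ASTRID becomes the preferred candidate. Should scattered absences reach about 80%, run Asteroid and unweighted ASTER together with ASTRAL-III, which shouldn't be trusted alone on the very sparsest data.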